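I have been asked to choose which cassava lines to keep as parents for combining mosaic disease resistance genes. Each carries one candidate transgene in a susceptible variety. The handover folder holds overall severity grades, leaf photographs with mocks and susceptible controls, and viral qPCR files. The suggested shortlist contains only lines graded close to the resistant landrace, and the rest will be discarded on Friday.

That cutoff could cost me useful parents. One gene might lower virus tenfold and clear the yellowing while distortion keeps the overall grade poor. I will score the photographs blind for each symptom separately, compare each with susceptible controls, and divide control viral load by line load. I will keep genes whose independent lines reproducibly reduce virus and at least one symptom, even if they fall well short of the landrace. Evidence for this split comes from another plant, so I must check which cassava symptom follows load.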